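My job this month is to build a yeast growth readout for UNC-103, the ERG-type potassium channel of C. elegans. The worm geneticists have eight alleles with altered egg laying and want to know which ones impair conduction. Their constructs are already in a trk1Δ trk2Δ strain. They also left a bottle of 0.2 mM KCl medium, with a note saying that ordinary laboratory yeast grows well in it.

That note tells me little, because yeast with intact transporters grows on trace potassium. What matters is how much this channel can supply. Its human relative hERG needs around 5–10 mM KCl for rescue and fails at 1 mM or less, perhaps because it rarely opens at yeast voltages. In that bottle, good and bad alleles might all stay flat.

So I need to find where vector-only cells start growing and work just beneath it. I will compare them with normal UNC-103 at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM in our own inducing base, buffered to pH 6.0 without potassium. Cells pregrown at 100 mM get a thorough wash, start at OD 0.05, and run for five days at room temperature. I want the biggest repeatable difference in slopes of ln(blank-corrected OD), with the vector barely moving.

Even hERG does not behave alike in every lab, and the worm protein may differ further. The alleles can wait until I have seen rescue myself and confirmed that a known dead channel fails.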